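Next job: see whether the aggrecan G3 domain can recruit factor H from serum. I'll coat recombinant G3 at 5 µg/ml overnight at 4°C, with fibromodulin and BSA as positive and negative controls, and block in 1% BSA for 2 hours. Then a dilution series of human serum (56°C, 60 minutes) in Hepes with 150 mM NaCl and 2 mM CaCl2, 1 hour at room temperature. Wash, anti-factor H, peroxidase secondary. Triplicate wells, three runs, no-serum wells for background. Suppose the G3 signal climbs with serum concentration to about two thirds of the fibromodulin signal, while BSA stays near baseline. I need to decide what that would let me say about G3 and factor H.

A signal that rises with serum concentration on G3 while BSA stays flat means that retention depends on the coated protein. The no-serum wells account for antibodies sticking to the coat, and fibromodulin shows that the assay detects factor H recruitment.

Could G3 be activating complement, so that deposited C3b captures the factor H? That would need working convertases. An hour at 56°C inactivates factor B and C2, disabling the alternative, classical and lectin routes to C3 cleavage. The buffer also has no added magnesium, which convertase assembly requires. Appreciable C3b deposition is therefore not a realistic explanation, while factor H tolerates the heating well enough to be assayed.

The two-thirds figure compares signals under these conditions. It depends on how much of each protein coats the plastic and how accessible the bound factor H is, so it is not a ratio of affinities. As with any serum assay, the claim is recruitment, and purified factor H would be the next step if I want to establish direct contact.

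With that pattern across three runs, I can say that immobilised aggrecan G3 recruits factor H from human serum in a concentration-dependent manner, without needing complement activation, and gives about two thirds of the signal of the known ligand fibromodulin.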